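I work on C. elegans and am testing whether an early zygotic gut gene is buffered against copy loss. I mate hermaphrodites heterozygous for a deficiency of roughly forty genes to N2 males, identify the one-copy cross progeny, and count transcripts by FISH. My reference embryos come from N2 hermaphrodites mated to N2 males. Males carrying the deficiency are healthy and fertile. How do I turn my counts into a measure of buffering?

First add the reverse mating, deficiency males to N2 hermaphrodites, and run both directions together. Mothers missing one copy of forty genes may make oocytes that raise even zygotic expression, so your present comparison could make partial buffering look complete.

For each direction, divide the one-copy mean by the N2 mean to get R. Buffering is 2R − 1. Report both, but base your conclusion on the paternal deficiency, where all mothers are N2. The evidence comes from a single fly gene, so let the difference between directions show whether your worms are affected.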